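On a silica plate, an extract of the fungus Trichoderma can leave a spot exactly level with the plant hormone auxin. Spray the plate, however, and the spot turns the wrong colour. It also weakens when the fungus is fed the hormone's precursor. Another compound has simply travelled the same distance.

A sizing column can play a similar trick. An assembly of six protein subunits may emerge where four should, because shape and dissociation affect its passage as well as mass. If the published structure has four, everyone is satisfied until mass is measured another way.

In each case, arriving at the expected place is too weak a test of identity.

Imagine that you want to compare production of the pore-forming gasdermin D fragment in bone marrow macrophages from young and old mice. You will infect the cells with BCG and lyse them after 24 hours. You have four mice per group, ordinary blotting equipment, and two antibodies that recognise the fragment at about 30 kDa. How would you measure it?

The molecular weight ladder supplies your expected place, and the active fragment is your auxin or your four-subunit protein. Any other cleavage product nearby would be added to its total, and you might report an effect of age on the wrong molecule.

You might hope that a second antibody would act like the colour spray. But in human THP-1 cells infected with mycobacteria, two different antibodies both detect a pair of bands, and only the upper matches the pore-forming fragment. Mouse cells may or may not behave alike, so you need finer separation and an authentic comparison.

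Prime spare mouse macrophages with LPS and trigger them with nigericin. Run their lysate beside the infected samples on a 12% Bis-Tris gel, resolving differences of 1–2 kDa. If alignment is doubtful, mix reference and sample in one lane. Then quantify only the band that coincides with the reference, whether or not it is the upper one.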